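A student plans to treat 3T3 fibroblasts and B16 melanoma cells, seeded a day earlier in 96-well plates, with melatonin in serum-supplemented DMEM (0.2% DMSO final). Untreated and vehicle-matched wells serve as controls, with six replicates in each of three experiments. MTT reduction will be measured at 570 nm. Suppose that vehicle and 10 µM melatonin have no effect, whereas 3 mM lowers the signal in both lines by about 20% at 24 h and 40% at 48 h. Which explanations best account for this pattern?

MTT works best with proliferating cells that each reduce a similar amount of dye and contribute little colour themselves. Both lines broadly fit, although B16 makes melanin, which absorbs at 570 nm. Pigment is usually minor beside formazan, and it cannot explain the same decline in unpigmented 3T3 cells. Constant activity per cell is less assured, since millimolar melatonin could alter metabolism. That could contribute, although a fixed suppression alone would not give a deficit that widens with time.

Osmotic injury is worth sizing up. Melatonin at 3 mM adds about 3 mOsm to a medium above 300, or roughly 1%. DMSO adds about 28 mOsm, but it crosses membranes readily and is present in the unaffected vehicle wells. Neither is a credible cause.

The method also assumes a dissolved compound. Reaching 3 mM with 0.2% DMSO implies a 1.5 M stock, so have the student check both stock and wells for crystals. The final concentration, about 0.7 mg/mL, is plausible in warm medium.

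The best explanation is a real, nonselective slowing of proliferation at high concentration, possibly with some cell death or reduced metabolism. Retaining 80% of the control signal each day gives 64% after two days, close to your 60%, so slower growth alone could suffice. Because 10 µM already saturates MT1 and MT2 receptors, general cellular stress is likelier than signalling through them, and nothing here suggests melanoma selectivity. Cell counts with a dead-cell stain would separate slower growth, killing and lower activity per cell.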